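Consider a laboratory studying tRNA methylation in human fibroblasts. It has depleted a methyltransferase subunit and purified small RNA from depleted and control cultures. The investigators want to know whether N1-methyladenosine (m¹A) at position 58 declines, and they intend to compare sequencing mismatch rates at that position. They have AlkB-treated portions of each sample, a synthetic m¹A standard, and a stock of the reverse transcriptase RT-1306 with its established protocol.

The laboratory should proceed with RT-1306. An enzyme's reputation becomes misleading when it is carried from one modification to another. If the target were N3-methylcytidine (m³C), for example, success at m¹A would be insufficient grounds for the choice. The starting enzyme there would be ProtoScript II, an M-MuLV derivative that reads through m³C with strong misincorporation in standard buffer with 1 mM dNTPs at 42 °C.

Here the target is m¹A, the very base that RT-1306 was evolved to bypass and record as a mutation. No extrapolation is involved, and there is no reason to switch.

Prepare all libraries under the established RT-1306 conditions. At position 58 of each adequately covered tRNA, divide non-A calls by total coverage. Confirm that the standard gives a clear signal and that AlkB lowers the mismatch rate, then compare depleted and control cultures across replicates. A consistent decrease in the AlkB-sensitive signal indicates reduced methylation. Converting that decrease into an absolute fraction of modified molecules requires a calibration curve.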